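How far can a calibration travel? Biochemists estimate the RNA modification m1A from the stops and errors it causes during copying. Yet equally modified sites can give very different signals, possibly because of folding, so a scale set at an easily detected site undercounts at another.

Electrophysiologists locate cortical layers by the depth at which slow waves flip polarity. In anaesthetised two-week-old rats, immature currents put the flip much deeper, so adult landmarks predict too shallow a point. Both rules carry along a property of the cases that produced them.

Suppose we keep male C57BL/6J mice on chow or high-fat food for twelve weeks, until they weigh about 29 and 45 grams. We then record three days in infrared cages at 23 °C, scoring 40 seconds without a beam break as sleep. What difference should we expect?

Again a rule is leaving home, and such rules tend to make newcomers resemble the original subjects. Stillness is our indirect signal, like the copying errors, and lean mice are our adult rats. You might expect idle obese mice to be scored as oversleeping, but the known failure is the opposite. By EEG they sleep one to two extra hours daily, while beam scoring can show no difference. Perhaps wider bodies trip beams more easily, though that is untested.

So expect that the scoring may erase a real excess of sleep. Cutoffs of 20, 30 or 50 seconds don't recover it either, and diet can shift sleep without a matching shift in movement. Report the counts as locomotor activity, by light phase and in two-hour bins, and record EEG and EMG to compare sleep.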